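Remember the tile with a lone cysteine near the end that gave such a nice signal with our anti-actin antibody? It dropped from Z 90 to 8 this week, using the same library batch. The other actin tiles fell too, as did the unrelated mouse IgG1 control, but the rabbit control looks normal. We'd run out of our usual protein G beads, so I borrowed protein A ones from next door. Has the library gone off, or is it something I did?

It's almost certainly the beads. Protein A binds mouse IgG1 poorly but rabbit IgG very well, which is exactly the pattern in your controls. Your anti-actin is probably a mouse IgG1 too, so check its datasheet. The normal rabbit control argues against a spoiled library, and cysteine oxidation wouldn't explain losing the other tiles and an unrelated antibody.

For the next run:

1. Go back to protein G with your usual amounts and the same library batch. Protein A/G beads or a 1:1 mix of the two should also work.
2. To confirm the cause, run the anti-actin and both controls on protein A and protein G side by side, in duplicate, with beads-only wells for each. The mouse signals should return on G, while the rabbit works on both.
3. If you're stuck with protein A, preload it with rabbit anti-mouse IgG, roughly 1 to 2 µg per 10 µL of beads, and wash off the excess. Include a well with only this bridging antibody, since it may pull down peptides of its own.

If protein G doesn't restore the signal, try fresh aliquots of the mouse antibodies and check the buffers. Flag any other mouse IgG1, rat or goat samples from this week for repeating, as their negatives won't be trustworthy.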